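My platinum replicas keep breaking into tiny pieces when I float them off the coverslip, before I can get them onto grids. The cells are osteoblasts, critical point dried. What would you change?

My first change would be a thicker carbon backing, since the platinum has almost no strength of its own. Over about 2 nm of platinum, try 8 to 10 nm of carbon, rotating and tilting so it covers the sides of the cells. Evaporate in short pulses under good vacuum, because sparking gives a weak film.

Then watch when the breakup happens. If it is at first contact with the acid, suspect the carbon or a rough release. Score 2 to 3 mm squares, ease the coverslip onto about 5% hydrofluoric acid at a shallow angle, and let the glass fall away unaided. Use plasticware in a hood, with full HF protection and calcium gluconate at hand.

If pieces shatter on reaching water, the cause is probably the jump in surface tension. Step through weaker acid, or add a trace of Photo-Flo to the first wash, and transfer with a platinum loop.

If cracks follow the cells while bare areas survive, suspect swelling of rehydrated cells and collagen. Use subconfluent cultures one or two days old, and coat straight after drying, since dried samples take up moisture quickly.

Test on spare coverslips, including a blank. If that also shatters, the cells aren't to blame. As a fallback, back the replica with collodion before floating and dissolve it with amyl acetate once on the grid.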